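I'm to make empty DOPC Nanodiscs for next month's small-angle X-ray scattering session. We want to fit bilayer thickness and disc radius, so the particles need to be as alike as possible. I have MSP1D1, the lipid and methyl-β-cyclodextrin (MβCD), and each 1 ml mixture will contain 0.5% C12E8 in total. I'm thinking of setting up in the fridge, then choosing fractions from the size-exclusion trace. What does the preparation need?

Scattering averages over all the particles, so a spread of sizes will blur my fit. That makes the fridge the thing to change. I'd have trusted it because DOPC is still fluid there, but MβCD removal of C12E8 gives fewer and less uniform empty discs when it's done cool. I should expect a shorter, wider peak, shifted earlier.

Could I just leave it on the bench for hours? There's nothing to gain. DOPC yield levels off after roughly 10 minutes at 30 °C, and a long wait at 20 °C doesn't beat that.

I'll use 33 DOPC per MSP1D1. My detergent comes to 18.6 × 0.5 = 9.3 mM, so an equimolar dose for 1 ml is 93 µl of 100 mM MβCD. I won't add extra, since that costs empty discs.

The mixture gets 5 minutes in a 30 °C block first. Then I'll add the MβCD, mix at once, and allow 15 minutes there for this volume. Afterwards I'll spin at 100,000 × g for 20 minutes, run the detergent-free column, both at 4 °C, and keep the centre of the peak.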